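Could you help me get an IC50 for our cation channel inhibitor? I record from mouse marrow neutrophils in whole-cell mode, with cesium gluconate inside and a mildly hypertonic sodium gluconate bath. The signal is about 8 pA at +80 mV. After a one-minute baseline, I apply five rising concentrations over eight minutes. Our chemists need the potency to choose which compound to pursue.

First, repeat the series with 100 µM NPPB present throughout, after confirming in perforated patch that it leaves your target alone. If it interferes, run the whole series in amphotericin perforated patch.

Dialysis activates the volume-regulated anion current within minutes despite your hypertonic bath, and gluconate still carries it. It therefore grows as your doses rise, which can make a good inhibitor look weak or partial. Subtracting the initial baseline cannot remove it.

Once vehicle recordings hold steady for the full nine minutes, normalize to baseline and fit your concentration-response curve.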